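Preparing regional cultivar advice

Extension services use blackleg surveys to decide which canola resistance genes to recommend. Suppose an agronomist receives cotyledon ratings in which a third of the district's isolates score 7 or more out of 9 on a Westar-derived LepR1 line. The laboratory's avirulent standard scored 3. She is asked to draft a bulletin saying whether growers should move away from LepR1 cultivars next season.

These ratings cannot justify dropping the gene. A weak host background can lift avirulent isolates into the susceptible range, and it lifts only some, so a satisfactory standard offers no assurance. She should report the high scorers as undetermined and request retests on a validated, strongly expressing line, such as Topas carrying LepR1, alongside its susceptible parent. Where the parent is fully diseased, clear resistance indicates avirulence, and nearly equal disease indicates virulence. Only the latter isolates count toward the district's virulence frequency, and claims about crop performance still require field evidence.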